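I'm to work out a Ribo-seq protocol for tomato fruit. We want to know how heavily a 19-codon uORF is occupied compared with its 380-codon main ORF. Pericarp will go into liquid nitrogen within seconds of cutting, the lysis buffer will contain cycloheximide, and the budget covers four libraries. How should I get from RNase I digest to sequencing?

Ribosome run-off during harvest doesn't trouble me, since the tissue will be frozen at once.

But I will have to decide which fragments count as signal, and apply that rule to two very different stretches of RNA. A rule that excludes one kind of event takes most from wherever that event is concentrated, and does so consistently enough for replicates to agree.

In Arabidopsis and maize, ribosomes that appear to have vacant A-sites leave 21–25 nt footprints, cycloheximide notwithstanding. These can cluster at starts, early codons and stops, which would cover all of my uORF and under a tenth of the main ORF. Copying a 27–36 nt cut would discard them and probably push my ratio down, if only a little. For tomato that is just a suspicion, especially as the pattern comes chiefly from one group and others' results vary.

I'll cut at about 20–38 nt and find out. Plotting both read ends around stops should show short and long reads sharing 5′ ends, with 3′ ends about 8–12 nt apart. I'll check the short reads for periodicity and normalize each class separately to see where it is enriched. Then I'll calculate the per-codon ratio with and without them, and report both.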